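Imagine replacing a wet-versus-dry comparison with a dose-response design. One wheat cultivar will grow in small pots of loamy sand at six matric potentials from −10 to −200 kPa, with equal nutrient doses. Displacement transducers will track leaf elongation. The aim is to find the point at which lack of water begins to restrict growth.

Start with what removing water does. It lowers matric potential, ψ, and can raise this soil's penetration resistance, R, roughly threefold over your range. Resistance that high shortens wheat leaves without any shortage of water or nitrate. Elongation should therefore be written E = f(ψ, R).

With one packing, R follows ψ, so the experiment traces E = f(ψ, R(ψ)). A bend in that curve could come from either variable, and extra moisture levels only add points along the same path.

It follows that each level needs both measurements. Let plants dry spare pots to each target, then read root-zone resistance with a 2 mm, 30° cone penetrometer. To seek the cause, you must leave that path by varying R and ψ independently, perhaps through different packing densities at matched potentials.

Is that sure to work? No, it is only the first thing to try, and packing also alters aeration and water flow. Hardening's part in the slowdown is still unsettled. Unless you achieve the separation, report a soil-drying threshold, stating both ψ and R.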